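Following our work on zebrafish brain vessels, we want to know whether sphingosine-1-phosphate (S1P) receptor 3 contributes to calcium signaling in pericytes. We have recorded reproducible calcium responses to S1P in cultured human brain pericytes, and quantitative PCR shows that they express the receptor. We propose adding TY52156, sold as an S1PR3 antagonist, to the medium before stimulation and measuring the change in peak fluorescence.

We will use TY52156 according to its stated selectivity. Such labels can mislead when carried from mammals to zebrafish embryos, where this drug at 100 µM acts on S1pr1 and antagonists should be chosen by which receptor overexpression phenotypes they rescue. Our cells carry human receptors, so the mammalian pharmacology applies and no rescue panel is needed.

We will pretreat wells with vehicle or a concentration series in the range established for human cells, add S1P, and compare baseline-corrected peaks across independent cultures. A dose-dependent reduction in healthy cells will support a contribution from S1PR3.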